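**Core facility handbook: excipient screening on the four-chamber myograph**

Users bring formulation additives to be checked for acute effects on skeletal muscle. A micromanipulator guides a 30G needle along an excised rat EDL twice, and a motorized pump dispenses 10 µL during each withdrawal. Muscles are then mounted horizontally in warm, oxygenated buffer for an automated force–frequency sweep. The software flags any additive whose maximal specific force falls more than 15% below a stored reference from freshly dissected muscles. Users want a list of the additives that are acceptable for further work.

Every screened muscle carries two needle tracks, while the reference muscles carry none. Motorized delivery still punctures fibers. Expect the tracks to remove roughly 30% of peak force, far beyond their share of the cross-section, so the default setting can flag harmless additives.

1. Assign chambers to untreated, dry-needle, vehicle and additive muscles, and repeat across runs with matched timing. Successive comparisons isolate the effects of puncture, fluid and additive.
2. Use one manipulator program for all needled muscles, with the pump off for dry passes. Changing the path could change the damage.
3. Read the sweep at 100–200 Hz, because twitches and 60 Hz contractions may conceal the injury.
4. Enter 0.7 times the stored reference as the provisional vehicle value. Evidence for this factor is sparse, so overwrite it once vehicle data are available.
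5. Flag additives by their shortfall from vehicle, which bears the same injury. Even a tolerated solution may sit 35–40% below uninjected force.
6. Verify that untreated muscles match the reference and that vehicle matches dry needling. Saline at this volume should cost nothing detectable, so a clear extra drop calls for checking the solution and dispensed volume.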